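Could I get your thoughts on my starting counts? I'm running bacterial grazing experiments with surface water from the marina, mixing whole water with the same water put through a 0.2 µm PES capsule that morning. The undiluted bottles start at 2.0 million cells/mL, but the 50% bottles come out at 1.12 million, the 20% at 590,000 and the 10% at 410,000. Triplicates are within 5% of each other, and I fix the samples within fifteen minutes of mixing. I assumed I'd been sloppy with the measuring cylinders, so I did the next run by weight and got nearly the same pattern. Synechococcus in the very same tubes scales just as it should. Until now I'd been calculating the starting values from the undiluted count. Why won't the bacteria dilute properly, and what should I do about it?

Your mixing is fine, but the filtered water is contributing about 240,000 counts per mL. Subtract the expected whole-water contribution and divide by the filtrate fraction, and all three dilutions give about that same figure. Synechococcus scales properly, which argues against a torn or bypassed filter.

These are very likely small bacteria passing through the capsule. Roughly a tenth of coastal bacteria are small or slender enough to pass 0.2 µm PES, so your 12% is ordinary, while the larger Synechococcus is retained. Expect a starting count of N × [D + (1 − D) × f], where N is the undiluted count, D the whole-water fraction and f the filtrate count divided by N. Measure f for each water batch, since it varies, and don't subtract the filtrate as a blank, because it contains real cells.

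Less likely are bacteria growing in a reused capsule, tubing or carboy, or large viruses and stain background near the bottom of a cytometer gate. To tell these apart, count filtrate straight from the outlet, filtrate from the carboy, and a 0.02 µm filtered blank with the same fixative and stain. A high blank means reagent or instrument background, so filter the reagents and revisit the gate, keeping the dim cells in. Higher counts in the carboy mean it needs acid washing. Check the outlet sample by epifluorescence microscopy. Tiny cells suggest passage, larger rods suggest a colonised capsule, and pinpricks suggest viruses.

A fresh capsule will pass small cells too. If you need cleaner diluent, flush with a few litres, filter by gravity through an added 0.1 µm stage, and recount. If cells persist, 30 to 100 kDa tangential flow filtrate will work, but it also removes viruses, so your slope would then include viral mortality. Incubate a filtrate-only bottle too, since those cells are richer in small groups such as SAR11 and may grow at a different rate.

Most importantly, measure the starting count in every bottle and calculate growth as ln(Nₜ/N₀)/t. Assuming cell-free diluent adds about 0.7 per day to apparent growth in the 10% treatment over a 24 hour incubation, which inflates both growth and grazing estimates. Keep the whole-water fraction as your x-axis, since the grazers should still dilute properly. Recalculate earlier runs from measured starts where you have them. For the rest, use the formula with your f of 0.12 and flag the results as approximate.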